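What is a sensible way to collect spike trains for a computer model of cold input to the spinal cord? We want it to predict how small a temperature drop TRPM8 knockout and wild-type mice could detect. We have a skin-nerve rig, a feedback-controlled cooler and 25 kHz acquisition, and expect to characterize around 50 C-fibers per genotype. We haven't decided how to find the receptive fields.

A detection limit may be set by the most sensitive few elements in a system, and your library will hold only a small selection of elements. If those few are left out, no amount of resampling will restore them.

With the customary glass rod, your knockout library could consist entirely of silent fibers and weak ones that start near 24°C. There also appears to be a sparse class that fires harder and starts near 32°C. Being mechanosensitive doesn't guarantee it a place among 50 units, probably just because of the odds. Without it, the model could predict that knockouts need far more cooling than they do.

Build two libraries for each genotype, both from a 33–35°C baseline. For the first, find units mechanically and cool them all, which gives the proportion responding. For the second, hover a small ice cube over the corium without touching, covering at least 100 filaments per knockout line. Isolate and rewarm each brisk unit, then record a 60-second ramp to about 7°C. Note every filament, including silent and multi-unit ones, to obtain incidence per filament. Enter the ice-found fibers as a separate rare class and vary its weight, since simply pooling the libraries would exaggerate their abundance.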